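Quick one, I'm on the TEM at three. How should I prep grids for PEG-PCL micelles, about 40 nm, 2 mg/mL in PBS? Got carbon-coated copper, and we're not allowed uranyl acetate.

Negative stain with 1–2% phosphotungstic acid, adjusted to about pH 7 with NaOH and passed through a 0.22 µm filter. Keep the salt down, because dried PBS leaves crystals that hide micelles.

1. Glow discharge the grids, carbon side up, for about 30 seconds. If you can't, allow 3–5 minutes for adsorption in step 3.
2. Just before use, dilute the sample in water to 0.2 and 0.5 mg/mL, and make a grid of each.
3. Apply 5 µL for one minute, then blot from the edge, leaving the surface wet.
4. Touch the grid to two drops of water, blotting after each.
5. Touch it to one drop of stain, blot, then rest it on a second for 30 seconds.
6. Blot to a thin film and air dry for at least 15 minutes. Avoid heat, as PCL melts at 60 °C or below.

If you have no phosphotungstic acid, 2% ammonium molybdate at pH 7 works the same way with softer contrast. UranyLess is also fine once the phosphate is washed off.

Image at 80–120 kV with a modest beam, looking for pale discs near the edges of stained patches. Expect them to be smaller than the DLS size, since the PEG corona barely shows. Take a stain-only grid too, because drying artefacts can resemble micelles.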